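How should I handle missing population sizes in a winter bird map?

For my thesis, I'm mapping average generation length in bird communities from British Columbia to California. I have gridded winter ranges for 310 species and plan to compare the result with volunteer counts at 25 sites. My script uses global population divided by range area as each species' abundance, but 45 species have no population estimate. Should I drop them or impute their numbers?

Keep them, and start without population sizes for any species. After clipping ranges to elevation limits, add up the log generation lengths in each cell and divide by the number of species there.

That may sound like the wrong quantity to compare with counts. However, if long-lived and short-lived species are about equally common locally, averaging over species gives nearly the same answer as averaging over birds. In winter communities, that can be a good approximation. Your current weights bring a larger risk: a globally numerous species gets heavy influence even where only a few stragglers occur.

You can check this yourself. Correlate log count with log generation length within each site. Then, at widely spaced test sites, calculate Σnt/Σn, using effort-corrected counts for n and log generation length for t. Regress each map on those values, using the same 265 species for a fair comparison. Look at both R² and slope, because weighting can improve the slope while increasing scatter. Retain population weights only if they validate better, and expect either map to understate the highest values.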